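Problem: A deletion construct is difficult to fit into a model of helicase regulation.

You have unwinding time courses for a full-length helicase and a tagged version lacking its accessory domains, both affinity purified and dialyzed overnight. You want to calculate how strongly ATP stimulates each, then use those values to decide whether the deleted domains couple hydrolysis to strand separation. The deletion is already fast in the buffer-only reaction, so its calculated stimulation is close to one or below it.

Possible cause: The deletion's baseline may be powered by nucleotide that co-purified with it. Dividing by that rate would hide its ATP requirement and could lead you to assign the missing domains a function they do not have. The full-length baseline offers no reassurance, because constructs can differ in what they retain. Fast unwinding and inhibition by added ATP do not rule this out either.

Remedy: Establish a trustworthy baseline before modeling.

1. Blank with dialysis buffer and record R, the A260/A280 ratio, for each preparation. Values around 0.6 are typical of protein alone. Values around 1 point to nucleotide or nucleic acid.

2. Calculate the approximate load per subunit, n = ε(R − 0.6)/(15,400 − 2,300R), using the tagged protein's molar extinction coefficient at 280 nm for ε. The calculation attributes all extra absorbance to adenine nucleotide. Even one per subunit matters when enzyme greatly exceeds DNA.

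3. Reserve some starting material and give the remainder repeated changes of dialysis buffer until R stops falling near 0.6. Verify recovery and integrity by SDS-PAGE. Assay for nucleic acid if R remains elevated.

4. Run the four reactions on which the model depends: starting and redialyzed protein at one concentration, each with and without ATP. If the baseline vanishes and ATP restores unwinding, model the redialyzed data and treat the deletion as ATP-dependent. If neither redialyzed reaction works, the protein is probably damaged.

5. Prepare the deletion with its Walker A lysine changed to alanine, using the same purification. Lack of activity weighs against an enzyme contaminant. Confirm strand separation by electrophoresis, and investigate nucleases or passive melting if activity withstands depletion or mutation.

Limits: How widely this occurs is unknown, and the evidence is indirect. Describe restored dependence as consistent with co-purified nucleotide. Establishing its identity or complete removal requires chromatography or mass spectrometry of a denatured extract.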